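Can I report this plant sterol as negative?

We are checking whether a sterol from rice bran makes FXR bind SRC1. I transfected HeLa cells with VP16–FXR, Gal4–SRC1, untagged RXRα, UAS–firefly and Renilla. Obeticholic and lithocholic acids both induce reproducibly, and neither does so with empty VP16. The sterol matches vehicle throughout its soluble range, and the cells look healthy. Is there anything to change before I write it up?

Yes, you can report it as it stands. This assay is prone to false negatives when FXR has to rely on the cells' own supply of its partner, RXR. Your mix already contains RXRα, and the lithocholic acid response shows that you can detect a weak agonist.

Divide the sterol's firefly/Renilla ratio by the matching vehicle ratio, and plot the replicates beside your controls. State that it produced no detectable SRC1 recruitment at those concentrations in HeLa cells with RXRα present. That conclusion applies only to the coactivator you tested.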